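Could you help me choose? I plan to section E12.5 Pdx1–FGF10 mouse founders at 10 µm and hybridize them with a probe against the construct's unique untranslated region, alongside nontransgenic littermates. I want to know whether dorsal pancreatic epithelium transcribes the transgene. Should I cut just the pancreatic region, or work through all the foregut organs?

Most people would worry about detecting endogenous Fgf10, but your probe avoids that. You are also using a supposedly specific promoter, and such identifiers can include unexpected cells, much as the oligodendrocyte marker O4 appears on incompletely reprogrammed fat cells. Indeed, this construct malforms lung in about half of founders, probably by preserving cells that briefly express Pdx1. Mapping its reach would require every lung lobe.

That misleads only when an answer depends on other organs being silent. Yours depends on seeing RNA inside anatomically identified pancreatic cells. The lung may well express the transgene too, but that cannot make a pancreatic signal untrue.

Cut just the pancreatic region, examine several levels, and score the epithelium against your littermate sections.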